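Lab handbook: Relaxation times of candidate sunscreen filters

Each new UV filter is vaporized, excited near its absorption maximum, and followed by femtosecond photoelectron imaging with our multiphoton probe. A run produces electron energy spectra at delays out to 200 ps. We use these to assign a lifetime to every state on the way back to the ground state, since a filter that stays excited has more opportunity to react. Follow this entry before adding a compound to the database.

These spectra form when the probe ejects the promoted electron, usually leaving the original hole untouched. States with deep holes thus lead to high cation states, which our probe may not reach. Such a state can hold population for picoseconds without appearing in the fit, making a filter look faster than it is. Steps 1 to 3 matter most.

1. Compute the dominant configuration of every singlet and, separately, every triplet. Mark triplets with no low-lying singlet counterpart, because seeing the singlets does not show that these are detectable.

2. Take away the promoted electron to find each correlated cation. Evaluate the electron kinetic energy, eKE ≈ E(probe) − [E(cation) − E(excited state)], using the summed probe photon energy and the excited state's geometry for both states. Mark negative or barely positive results, because those channels may be closed.

3. Request extreme-ultraviolet time for marked states and look at high binding energies. Closer delay spacing cannot open a closed channel.

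4. Ideally before that run, record broadband transient absorption in an alkane with the same pump wavelength, since absorption needs no ionization. Use magic-angle polarization, solvent subtraction and chirp correction to avoid spurious kinetics. Cover the few-picosecond range densely in both experiments.

5. Fit spectral regions separately to sequential kinetics convolved with the instrument response. Matching decay and rise times support population transfer. Compare product bands with calculated excited-state absorptions to check their identity.

6. Compare the techniques' time constants. An intermediate that builds up cannot be emptying too fast to see. Vibrational cooling can imitate buildup, so repeat in another solvent and seek gas-phase confirmation.

Label solution lifetimes as such, because they can differ from gas-phase values by an order of magnitude. Record a deep-hole assignment as an inference until a higher-energy probe or ionization calculations test it. Where every channel is comfortably open, consider rapid decay or band overlap.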